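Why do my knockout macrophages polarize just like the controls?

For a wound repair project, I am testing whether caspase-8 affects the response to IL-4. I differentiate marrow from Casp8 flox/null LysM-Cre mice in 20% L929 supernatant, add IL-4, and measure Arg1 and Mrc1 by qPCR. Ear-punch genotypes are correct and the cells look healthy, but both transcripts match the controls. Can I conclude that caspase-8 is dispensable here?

Best answer: Not yet, because your cells may still contain it. With only one allele to excise, progenitors may lose caspase-8 too soon and die, selecting for those that never recombined.

Change both the mice and the medium: use Casp8 flox/flox LysM-Cre donors and replace the supernatant with recombinant M-CSF at 100 ng/mL. You can get knockouts this way without necrostatin-1 or a Ripk3 cross, either of which could hide an effect.

Labs report mixed outcomes and the explanation is untested, so count your differentiated cells and verify deletion by PCR and western blot before repeating the polarization.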